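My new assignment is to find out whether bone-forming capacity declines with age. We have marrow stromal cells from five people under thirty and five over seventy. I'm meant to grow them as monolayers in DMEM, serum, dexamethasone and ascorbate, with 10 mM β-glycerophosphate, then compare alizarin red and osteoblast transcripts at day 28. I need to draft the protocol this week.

An identical recipe won't give these ten people's cells identical phosphate. Each feed knocks the free level down, and it climbs back as β-glycerophosphate is hydrolyzed, at a pace that varies with donor and maturity. Transcripts change with phosphate dose, which muddles an age comparison. And 10 mM gives plentiful mineral with a low calcium-to-phosphate ratio that still stains red.

For a steadier supply I'll blend monobasic and dibasic sodium phosphate to pH 7.4 and add 3 mM, bringing the DMEM to 4 mM. RNA plates will also get induced wells with no extra phosphate. On day 28 I'll extract layers in 1 M hydrochloric acid, assay both ions colorimetrically and compare the molar ratio with bone's 1.63.

Other labs' results disagree, so my first run will set this medium against no supplement and 3 and 10 mM β-glycerophosphate, using one young donor, one old donor and cell-free wells. I'll track phosphate around feeds. Absent mineral, a low ratio or cell-free deposits will mean adjusting the dose. Otherwise, all ten get 3 mM sodium phosphate.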